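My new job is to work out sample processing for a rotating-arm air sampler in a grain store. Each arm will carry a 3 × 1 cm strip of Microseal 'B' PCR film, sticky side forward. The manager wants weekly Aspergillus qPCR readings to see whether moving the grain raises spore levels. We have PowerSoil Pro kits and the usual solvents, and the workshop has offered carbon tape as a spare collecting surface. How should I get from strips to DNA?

The obvious route is to soak each strip in acetone or ethanol, discard it and extract the dried residue, but that can erase the entire qPCR signal. The reason is unknown, and putting this film on a spinning arm does nothing to change the extraction.

I should bead-beat the strip itself. On limited evidence from spores dried on from liquid, that can roughly match film-free recovery. I cannot assume the same fraction for airborne deposits.

I will fold each strip loosely, with only its edges touching, into a bead tube with 800 µL of lysis solution. It gets two sets of three 45-second cycles at 4.5 m/s, with 15-second pauses and ice after each set. Then I finish the kit and elute in 36 µL of C6.

Carbon tape can shed its adhesive and give no signal. Any substitute, even one that stays intact, would first need spiking with counted spores and would have to come within about twofold of film-free recovery. I will decline the tape and beat the film directly.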